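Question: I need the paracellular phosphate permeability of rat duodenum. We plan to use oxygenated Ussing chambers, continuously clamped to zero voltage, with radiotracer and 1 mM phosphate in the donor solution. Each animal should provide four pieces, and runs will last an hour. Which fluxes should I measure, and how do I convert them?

Best answer: With an ion, people usually worry about the tissue's voltage driving it across, but your clamp deals with that.

The harder issue is that you want one component from a detector that counts them all, so every other contributor pushes your estimate upward. Iron assays do this to acid-etched nanoparticles, counting dissolved iron as though it were particle mass.

Your equivalent would be phosphate taken through cells, masquerading as junctional leak. Even a thinly expressed carrier at saturation can provide much of a low millimolar flux. Mouse jejunum shows an absorptive bias at 2 mM that disappears at 70 mM, though the share in your tissue needs its own test.

Run two pieces lumen-to-blood and two with gradient and tracer reversed, always into phosphate-free solution. Check that the directions match before calling absorption paracellular. If absorption is higher, divide the reverse flux per unit area by donor concentration and report that as your estimate.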